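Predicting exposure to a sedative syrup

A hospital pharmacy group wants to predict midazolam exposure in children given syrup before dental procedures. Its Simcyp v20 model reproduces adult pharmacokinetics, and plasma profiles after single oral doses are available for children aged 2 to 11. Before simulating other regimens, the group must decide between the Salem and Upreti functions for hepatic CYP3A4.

This decision involves the intestine too, since roughly half of absorbed midazolam is metabolised there in adults. Version 20 attaches a maturing gut curve to Salem and a flat one to Upreti. A comparison of defaults therefore credits the liver with differences that partly arise in the gut.

Treat the organs as separate factors. Record the intestinal settings that each hepatic option loads, then build six simulations, crossing the two liver functions with maturing, flat and Upreti gut curves. Create the last by copying the hepatic parameters into the intestinal fields. Leave CYP3A5 ontogeny unchanged, and export abundance, gut availability and clearance by age to verify each run.

Score AUC and Cmax using FE = predicted/observed. The absolute average fold error, 10^mean(|log10 FE|), is acceptable up to 2 and good up to 1.25. Favour low error with a near-zero slope of FE against age. If the better liver function changes with the gut curve, these oral data cannot identify hepatic maturation.

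Support for Upreti in both organs is slight, inconsistent and drawn from tacrolimus, so test it on the midazolam profiles before adopting it.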